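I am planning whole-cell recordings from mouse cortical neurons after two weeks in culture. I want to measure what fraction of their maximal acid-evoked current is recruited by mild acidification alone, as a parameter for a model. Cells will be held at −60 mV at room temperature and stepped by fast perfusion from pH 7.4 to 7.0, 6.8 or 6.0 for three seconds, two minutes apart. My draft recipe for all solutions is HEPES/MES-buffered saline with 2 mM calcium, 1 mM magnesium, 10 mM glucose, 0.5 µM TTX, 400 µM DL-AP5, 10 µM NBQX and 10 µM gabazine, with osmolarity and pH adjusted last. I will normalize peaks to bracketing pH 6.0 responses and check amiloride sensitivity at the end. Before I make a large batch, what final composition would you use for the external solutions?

At pH 7.0 and 6.8 you are on the steep foot of the activation curve for acid-sensing ion channels, whereas pH 6.0 is near the top for ASIC1a. A small shift in proton sensitivity can therefore change your numerator greatly while barely touching the denominator. Bracketing corrects rundown, but it cannot correct a shift caused by something present in every solution.

Calcium and magnesium affect that sensitivity, but yours are conventional, near-physiological concentrations that can be stated with the model. HEPES and MES cover your range, and two minutes at pH 7.4 should allow recovery. Channels containing ASIC2a may not saturate at 6.0, which simply means defining your maximum as the response at that pH. TTX, NBQX and gabazine are at low, ordinary concentrations and suppress activity that would contaminate the peaks.

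AP5 is harder to justify. At 400 µM, you are adding a substantial concentration of a charged glutamate analogue, and its selectivity among synaptic receptors does not establish that it is inert here. ASIC gating is sensitive to small extracellular molecules, and glutamate-like compounds may favor opening at mild pH. If AP5 does so, you would overestimate the fraction recruited by acid alone. The extra current would still flow through ASICs, so it would pass your amiloride test. I cannot be sure of that effect or its size, but what does AP5 buy you? Magnesium at −60 mV already blocks most NMDA current, TTX limits glutamate release, you add no agonist or glycine, and acidification itself inhibits NMDA receptors.

I would leave AP5 out. Use 140 mM NaCl, 5 mM KCl, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM each of HEPES, MES and glucose, 0.5 µM TTX, 10 µM NBQX and 10 µM gabazine. Adjust each solution's pH at room temperature and match osmolarity with sucrose. Include the mild steps in your amiloride check, where any contaminating current would matter most.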